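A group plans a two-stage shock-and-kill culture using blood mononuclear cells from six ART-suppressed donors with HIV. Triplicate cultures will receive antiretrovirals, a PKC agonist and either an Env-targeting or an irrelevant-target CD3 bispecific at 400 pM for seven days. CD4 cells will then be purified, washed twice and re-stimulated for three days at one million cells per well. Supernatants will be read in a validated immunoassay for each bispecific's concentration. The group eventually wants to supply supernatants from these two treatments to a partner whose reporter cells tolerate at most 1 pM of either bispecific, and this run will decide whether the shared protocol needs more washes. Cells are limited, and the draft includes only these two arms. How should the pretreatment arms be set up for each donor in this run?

The decision this run must support is whether either treatment leaves more than 1 pM bispecific in the final supernatant, so any extra arm should earn its cells by changing that decision.

Carryover is plausible. Going from 400 pM to 1 pM requires a 400 ÷ 1 = 400-fold reduction. Purification and two washes should achieve that for free antibody, but bispecific bound to CD3 can travel with the CD4 cells and be released during re-stimulation. Both molecules bind CD3, so the irrelevant-target arm cannot be regarded as free of carryover.

That makes a no-bispecific arm tempting. You would need one if you were inferring carryover from a biological effect, because residual CD3 engagement could affect both arms alike. Here, however, you are measuring each molecule's concentration directly against a fixed limit, so carryover in both arms would simply show up in both.

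An untreated arm could also reveal background from the culture medium, but specificity and matrix effects are what the immunoassay's validation addresses. An arm without the PKC agonist might show whether activation changes CD3 binding and internalization, but your partner will never receive that material. Nor should you save cells by testing only one bispecific, since the two may differ in retention and release. Finally, an extra-wash arm would divide scarce cells to solve a problem you have not yet found.

Keep the two arms as drafted for each donor: antiretrovirals and PKC agonist with either the Env-targeting or the irrelevant-target bispecific at 400 pM, in triplicate. Compare each donor's concentrations with the 1 pM limit, and add washes to the shared protocol if either treatment exceeds it. I am confident that this design answers your question, although whether two washes will prove sufficient is uncertain.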